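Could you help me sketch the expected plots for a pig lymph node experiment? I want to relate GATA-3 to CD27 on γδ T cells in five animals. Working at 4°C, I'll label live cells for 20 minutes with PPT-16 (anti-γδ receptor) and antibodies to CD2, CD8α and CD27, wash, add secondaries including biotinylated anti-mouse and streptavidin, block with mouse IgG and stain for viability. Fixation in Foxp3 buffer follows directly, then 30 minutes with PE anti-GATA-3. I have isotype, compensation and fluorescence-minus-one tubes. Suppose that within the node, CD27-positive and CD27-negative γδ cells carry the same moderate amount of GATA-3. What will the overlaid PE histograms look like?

Intracellular staining reports the GATA-3 protein present at fixation, and with the same antibody in the same tube, PE intensity tracks the amount per cell. Your anti-receptor antibody and secondaries could crosslink the receptor on live cells, and receptor signalling can alter GATA-3. However, changing the protein level requires synthesis or degradation, generally over hours at physiological temperature. At 4°C these processes are essentially stopped, and you fix straight afterwards, so the labelling will not appreciably shift the result.

Sketch two single-peaked curves lying almost exactly on top of each other, at intermediate intensity on a log or biexponential PE axis. Both should sit to the right of the isotype and fluorescence-minus-one curves, although their lower tails may overlap those controls. Normalise each to its mode, because on raw counts the more abundant subset will be taller. The rarer subset may look more ragged.

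Absolute brightness may vary among your five pigs, but within each animal the ratio of CD27-positive to CD27-negative median fluorescence should be close to one.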